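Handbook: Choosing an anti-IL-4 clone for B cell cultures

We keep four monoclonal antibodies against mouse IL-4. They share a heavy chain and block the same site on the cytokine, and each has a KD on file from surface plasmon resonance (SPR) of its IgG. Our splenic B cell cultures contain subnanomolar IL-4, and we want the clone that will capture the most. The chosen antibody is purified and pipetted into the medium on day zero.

A hasty SPR ranking could pick the wrong clone if these were to serve as B cell receptors. Membrane forms can rank differently, even with monomeric antigen and equal receptor levels, so they need titration and dissociation measured on B cells. Ours works dissolved in medium, so proceed normally.

1. Check the SPR fits, because poor fits give unreliable constants.
2. Take the lowest KD, because it describes the form we use.
3. Add binding sites in large excess over both KD and IL-4, because the fraction captured is then about [sites]/([sites] + KD).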